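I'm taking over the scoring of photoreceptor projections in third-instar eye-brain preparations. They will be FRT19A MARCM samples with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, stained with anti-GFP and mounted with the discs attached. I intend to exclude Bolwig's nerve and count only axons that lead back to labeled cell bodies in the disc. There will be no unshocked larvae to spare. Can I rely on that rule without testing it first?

Yes, I can, because the rule gives the right answer whether or not the nerve is labeled on my slides. The nerve has no cell bodies in the eye disc, so it can never meet my requirement. For axons that do lead to a green cell body there, GFP remains a usable clone marker.

What I cannot rely on is color alone. In this genotype the nerve stains in spite of Tub-Gal80, and it runs deeper than the lamina. I could easily record it as an R8 axon or an overshooting R1-R6 axon, once in every lobe.

Unshocked larvae would tell me about my stock's background labeling. Without them, I simply assume that the nerve may be green, and I keep the samples in which it is.

The job therefore needs images that include disc, stalk and lobe together. In each one I'll first pick out the bundle that arrives from the direction of the mouth hooks and crosses the disc into the stalk. I'll set it aside, trace the other axons to their labeled cell bodies, and go ahead with scoring those.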